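How do you know that something switched off has stopped? People reaching under rotated visual feedback are sometimes told to stop compensating deliberately, so that their unconscious learning can be measured. Some aiming probably continues and gets credited to unconscious learning, which then seems to improve on a second exposure.

Biochemists face a similar difficulty with TRC40, which carries membrane proteins in a greasy groove. Adding negative charges to the groove dislodges ordinary cargo, but certain proteins stay bound, possibly by electrical attraction, and can be wrongly judged to bind elsewhere.

The mechanisms differ, but each inference assigns whatever survives an intervention to some other cause.

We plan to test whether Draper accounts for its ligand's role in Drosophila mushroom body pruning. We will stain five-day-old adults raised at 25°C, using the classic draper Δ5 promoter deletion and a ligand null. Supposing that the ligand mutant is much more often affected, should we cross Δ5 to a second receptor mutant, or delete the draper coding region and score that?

The cross presumes that a disabled component contributes nothing. Yet interventions often leave a remainder, and a responsive system can do a great deal with it. Here the promoter deletion corresponds to the instruction or the altered groove, and successful pruning is the surviving activity. Draper's role would be underestimated, and its work credited to another receptor. Unlike a person's intention, however, a coding sequence can be physically removed.

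Take the second route. The Δ5 allele still makes some Draper and leaves most mushroom bodies normal, whereas a coding null disrupts pruning with complete penetrance. Verify the new deletion by blotting pupal brains. Then score it alongside Δ5, the ligand null and wild type, recording both frequency and severity, and confirm by rescue. Build a double mutant only if the verified null remains milder than the ligand mutant, and use that null in the cross.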